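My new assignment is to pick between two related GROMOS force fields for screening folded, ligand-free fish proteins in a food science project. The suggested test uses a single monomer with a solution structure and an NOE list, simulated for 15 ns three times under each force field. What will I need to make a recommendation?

Above all, I need more proteins. On this timescale the force field moves structural metrics less than protein identity or the velocity seed does, and repeats of one monomer capture only the seed's contribution.

I'll use five or so unrelated monomers, with matched triplicates, and examine paired differences in RMSD, surface area, hydrogen bonds, secondary structure and NOEs. I expect some metrics to pull against each other. If the favourite varies by protein, I'll try expanding the set and fitting a mixed-effects model, quoting a ranking only if one emerges.

For NOEs, I'll average each proton distance as ⟨r^−3⟩^(−1/3), both within runs and across their merged frames. Runs that settle into different conformations look unduly bad alone.

One phenylalanine can supply the biggest violations, so I'll view them on the structure. If they fit reversed ring-hydrogen labels, misassignment is my leading suspect, and I'll add ambiguous, pseudoatom-corrected scores for both force fields. If the ring is actually misoriented, that could hide it, so any decisive assignment gets verified.

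I'll book the five proteins and offer a working recommendation only if it survives across them and across metrics.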